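When a mutation abolishes a drug's effect, which step has failed? Pharmacologists use BRAF R509H to disrupt pairing between kinase molecules. Some inhibitors also bind this mutant more weakly, probably because the pairing surface and drug pocket influence each other's shape. More generally, an alteration aimed at a late step can also impair an early one, exaggerating the late step's importance.

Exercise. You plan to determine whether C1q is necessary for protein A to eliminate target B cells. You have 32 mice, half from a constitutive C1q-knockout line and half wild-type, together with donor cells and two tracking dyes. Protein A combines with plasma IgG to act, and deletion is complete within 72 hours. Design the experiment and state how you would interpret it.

Solution. The knockout is meant to test the end of a pathway, but a fault at the beginning would give the same readout. C1q matches kinase pairing, and complex formation matches drug binding. Permanent C1q deficiency probably changes the IgG available, so reduced elimination could falsely implicate complement.

A pharmacologist can measure binding directly. The tempting equivalent, measuring total IgG, is inadequate because equal amounts of different subclasses work very differently.

Both genotypes must therefore receive the same IgG before C1q is given any credit. With limited animals, supplement all 32, using 1 mg of one polyclonal human preparation intraperitoneally. Transfer cells after 24 hours, then give protein A or vehicle four hours later. At 72 hours, calculate depletion within each genotype as 1 − (treated target recovery / mean vehicle recovery). Report the gap with its confidence interval. A surviving gap would favour a direct role, while closure means that C1q is unnecessary under these conditions.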